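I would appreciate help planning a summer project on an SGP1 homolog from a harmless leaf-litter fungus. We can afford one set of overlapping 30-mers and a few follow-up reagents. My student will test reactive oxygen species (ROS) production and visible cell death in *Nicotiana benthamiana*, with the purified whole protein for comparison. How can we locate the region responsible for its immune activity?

Reserve some money for a fusion protein. In this family, a segment can leave tissue alive as a free peptide yet kill on His-tagged maltose-binding protein (His-MBP), so peptides alone could make you overestimate the region needed. Homologs vary, and yours will need its own test.

Have your student screen the 30-mers for ROS and trim the shared active core. Next, infiltrate that peptide at 1, 10 and 50 µM. The same leaves should receive whole protein, to confirm that it kills, and an inactive peptide in matching solvent.

If the core does not kill, clone those exact residues onto His-MBP. Compare 1 µM fusion with carrier taken through the same purification. Check specificity with alanine replacements in both formats, confirm them in the whole protein, and state the format and assay for any minimum you report.

Specific killing by the peptide means you can skip cloning. Failure of both formats calls for an insert check and a longer segment. If death appears with the fusion only, finish the death map with fusions and the ROS map with peptides.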